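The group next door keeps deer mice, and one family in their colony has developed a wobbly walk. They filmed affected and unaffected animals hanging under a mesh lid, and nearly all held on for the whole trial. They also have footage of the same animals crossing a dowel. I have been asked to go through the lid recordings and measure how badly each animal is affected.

Even the wobbly animals last the whole trial, so they have strength enough to hang. That changes how I read loose hind feet. Agile animals may swing from their forepaws while unsteady ones cling and pause, so counting swings as errors could reverse my ranking. Working blind, I will count these releases as provisionally good, separate out missed grasps and falls, and time pauses from about one second upward. The idea comes from limited laboratory mouse evidence, so I will check within each group that releases accompany fewer dowel slips.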